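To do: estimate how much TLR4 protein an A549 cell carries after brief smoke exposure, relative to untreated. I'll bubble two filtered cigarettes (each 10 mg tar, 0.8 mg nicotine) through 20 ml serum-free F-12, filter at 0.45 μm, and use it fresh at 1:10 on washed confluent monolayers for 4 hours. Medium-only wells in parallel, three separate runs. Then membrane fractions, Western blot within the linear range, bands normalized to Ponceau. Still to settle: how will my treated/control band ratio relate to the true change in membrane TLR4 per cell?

Fresh smoke extract can be cytotoxic, especially without serum, so check the dose first. Two cigarettes in 20 ml, diluted tenfold, gives 0.01 cigarette per ml, an ordinary working exposure. To distort the ratio, it would have to kill a sizeable share of cells or change their bulk membrane protein within 4 hours. That is unlikely in confluent A549 cells, which have strong antioxidant defenses. Any few that detach leave with the medium, and Ponceau normalization corrects for the lost material, so toxicity should not masquerade as regulation here.

The blot measures TLR4 per unit of membrane protein. Total membrane protein per cell should barely move in 4 hours, and both arms share the serum-free medium and fractionation. With bands in the linear range, the normalized treated/control ratio should therefore approximate the true fold change in membrane TLR4 per cell. A ratio of 0.5 means about half as much, and 2 means about double.

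Calculate the ratio within each run, then report the geometric mean and spread of the three.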